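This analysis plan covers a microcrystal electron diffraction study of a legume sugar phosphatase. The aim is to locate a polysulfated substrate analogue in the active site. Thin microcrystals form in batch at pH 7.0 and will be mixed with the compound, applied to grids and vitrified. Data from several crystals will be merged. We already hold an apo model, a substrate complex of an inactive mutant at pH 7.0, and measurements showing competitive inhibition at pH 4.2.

Grid conditions will be fixed only after inhibition has been profiled against pH. Simply dosing the slurry could yield an apo map, because a highly charged analogue may suffer a roughly hundredfold loss of affinity over a few pH units while the substrate continues to bind. Merging more crystals cannot recover an absent ligand.

We will fit IC50 and Km at intervals from pH 7.0 to 3.0, using a single substrate concentration, [S], for all inhibition curves. Ki will be taken as IC50/(1 + [S]/Km), and [L]/([L] + Ki) will serve as an optimistic occupancy at analogue concentration [L].

Microcrystals will be exchanged into fresh, concentrated buffer containing precipitant and nearly saturated analogue, at the most inhibitory pH compatible with diffraction. Every wash and cryoprotectant used before vitrification will retain that pH, buffer and analogue concentration.

Binding will be accepted only if omit maps cover the entire molecule. Since precedent is slight, we will also prepare grids at pH 7.0 with matching salts and ligand to check whether pH matters for this enzyme.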